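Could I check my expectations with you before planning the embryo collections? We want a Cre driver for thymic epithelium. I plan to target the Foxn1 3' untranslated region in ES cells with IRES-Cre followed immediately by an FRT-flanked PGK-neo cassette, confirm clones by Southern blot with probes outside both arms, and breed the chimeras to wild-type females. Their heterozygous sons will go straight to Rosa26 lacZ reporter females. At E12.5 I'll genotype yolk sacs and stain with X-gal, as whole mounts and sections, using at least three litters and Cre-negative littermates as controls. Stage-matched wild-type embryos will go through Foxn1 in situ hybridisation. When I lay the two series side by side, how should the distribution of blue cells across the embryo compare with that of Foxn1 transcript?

Your two series differ in more than the stain. The in situ shows current transcript from an unmodified locus, whereas X-gal shows every lineage that has ever made enough Cre from a modified one. History alone should add little at E12.5, since Foxn1 has been strongly expressed in the thymic primordium for only about a day. Reporter lag might leave its newest expressing cells pale.

The larger difference is PGK-neo, which none of your crosses removes. It places a strong, broadly active promoter with bidirectional activity right beside Cre, where it can override the locus's normal restriction. The IRES may also allow translation from stray transcripts. Very little leakage is needed, because a brief pulse in an early cell permanently labels all its descendants. Some drivers tolerate a retained cassette, and orientation matters, but I would not assume this one will. Nothing cancels the error: Cre-negative littermates and wild-type embryos both lack the cassette, and the Southern blots only confirm structure.

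I would expect Foxn1 transcript essentially in the thymic primordia, but blue cells there and probably in unrelated tissues, possibly widespread and variable between embryos. Only staining can establish the extent. Before the main collections, cross to a Flp deleter, confirm neo excision by PCR and breed Flp away, then mate those males to your reporter females. With that allele, blue cells should closely match the thymic in situ pattern, with skin labelling appearing later.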